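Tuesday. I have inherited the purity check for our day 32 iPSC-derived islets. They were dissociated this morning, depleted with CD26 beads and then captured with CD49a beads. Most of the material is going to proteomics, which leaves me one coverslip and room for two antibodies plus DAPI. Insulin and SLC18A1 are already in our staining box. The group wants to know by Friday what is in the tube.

What else might the beads have caught? I would expect δ cells to wash through, yet they can stay with β cells, possibly as one captured cell in six. SLC18A1 marks enterochromaffin cells and would leave them nameless, so my second antibody should be somatostatin. This carryover is not seen consistently across labs, which means I need my own count.

I will plate thinly so neighbors do not look double-positive, then score 500 nuclei as insulin-only, somatostatin-only, both or neither. Insulin-only over total estimates β purity, and somatostatin-only over total gives δ carryover.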